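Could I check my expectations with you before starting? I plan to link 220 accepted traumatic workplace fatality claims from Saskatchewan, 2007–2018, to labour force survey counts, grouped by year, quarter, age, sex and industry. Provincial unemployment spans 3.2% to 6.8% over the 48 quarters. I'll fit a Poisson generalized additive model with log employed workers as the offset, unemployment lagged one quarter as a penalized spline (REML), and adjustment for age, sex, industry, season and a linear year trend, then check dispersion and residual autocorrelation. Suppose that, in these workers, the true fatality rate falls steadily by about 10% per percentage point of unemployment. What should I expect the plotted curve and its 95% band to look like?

A steady 10% fall per point is a straight line on the log scale, with a slope of about −0.105. Over your 3.6 points, that gives a rate ratio of about 0.68. Relative to a midpoint of 5%, the true curve runs from about 1.2 at the low end to 0.83 at the high end.

Could the spline invent a shape of its own? Its penalty acts on curvature, and REML keeps bends only when the data give them some support. With a log-linear truth, it will usually shrink to about one effective degree of freedom. Chance may leave a gentle bow, but a convincing hump or threshold is unlikely.

The width of the band depends mostly on the 220 deaths. The slope's standard error is roughly one divided by the product of the square root of that count and the standard deviation of unemployment left after adjusting for season and year. If that spread is 0.7 to 1 point, the standard error is roughly 0.07 to 0.10. Your true slope is then only one to one and a half standard errors from zero, so it would reach significance in perhaps a fifth to a third of such datasets. At the ends of the range, the band would extend by a factor of roughly 1.3 to 1.4 either way.

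So expect a nearly straight line, most likely sloping down from around 1.2 to around 0.8, although your particular estimate could be noticeably steeper or flatter. On the usual centred plot, the band will look like a bow tie, pinched near mean unemployment and flaring towards both ends. More often than not, it will still include a flat line at a relative risk of 1, even though the effect is real.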